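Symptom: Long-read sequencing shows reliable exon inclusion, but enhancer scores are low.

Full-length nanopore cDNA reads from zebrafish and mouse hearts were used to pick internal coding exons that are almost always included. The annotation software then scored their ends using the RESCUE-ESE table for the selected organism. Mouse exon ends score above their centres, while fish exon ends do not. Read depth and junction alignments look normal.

Likely cause: The zebrafish table is dominated by C-rich, A-poor words favouring residues that fish exon ends avoid, although those ends resemble mammalian ones. Deeper sequencing cannot help.

Check: Compare each table's composition with coding sequence. Calculate each amino acid's frequency slope moving away from junctions, then rank-correlate slopes with its codons' enrichment in the table. A positive correlation marks the table as suspect.

Fix: Confirm that slopes agree between species, then rescore both with human and with shared hexamers that pass this check. These substitutes lack validation in fish, so require consistent answers.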